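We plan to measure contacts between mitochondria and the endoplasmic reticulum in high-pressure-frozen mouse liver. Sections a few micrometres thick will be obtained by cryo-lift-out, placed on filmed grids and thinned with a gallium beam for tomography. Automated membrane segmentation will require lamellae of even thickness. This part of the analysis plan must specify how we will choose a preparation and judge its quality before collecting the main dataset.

The first quality measure will be curtaining, the streaking that runs in the milling direction. We will not assume that a delicate face polish prevents it. In gallium-milled lift-outs of high-pressure-frozen Arabidopsis roots, low-current polishing with the top unprotected is insufficient, while top capping, polishing at 1 nA and face coating together give a continuous layer and minimal curtains. Results differ among laboratories and may not transfer to liver, so we will check locally.

We will first inspect lamellae made with our usual coating. If their platinum is continuous and they are smooth, we will retain that preparation. Otherwise we will try the entire sequence before adjusting any part of it, as follows.

1. We will attach six sections from one block, each about 5 µm thick, to a single grid with a silver-coated support film, and assign three to each group.
2. With the grid perpendicular to the ion beam, we will polish the first group's leading faces using a cleaning cross-section at 30 kV, 1 nA and 4 µm z-depth.
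3. With the gas injector perpendicular to the grid, we will deposit organometallic platinum over all the tops for 20 seconds.
4. We will polish the second group, now capped, exactly as in step 2.
5. At the 10° milling angle, we will coat every face for 60 seconds and then thin all sections identically.
6. An analyst will score coded cryo-TEM images for platinum gaps and curtains without knowing the groups.

Using one current for both groups lets us ask whether capping first matters, which a comparison with gentle uncapped polishing could not reveal.

Should the groups curtain equally, we will examine the face coat, contamination and the liver sample itself. Should both be smooth, we will use the more convenient order. Should the group capped first be smoother, we will adopt that sequence for the contact measurements.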